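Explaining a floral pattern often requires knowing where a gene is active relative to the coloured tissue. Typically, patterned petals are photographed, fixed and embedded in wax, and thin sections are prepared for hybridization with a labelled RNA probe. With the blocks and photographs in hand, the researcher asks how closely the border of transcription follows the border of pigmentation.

The best record of colour may be the section itself, since a curved living petal maps poorly onto a shrunken slice. Soluble pigments can withstand embedding and wash out only from dewaxing onwards. Therefore, image each section twice, first unstained in wax and again after signal development. Inspect the first image before proceeding, as it is irreplaceable. Register the pair by anatomical features, never by the borders under comparison. Support for retention comes from qualitative observation in snapdragon, so examine a trial section and use landmarked fresh photographs if colour is missing or blurred.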